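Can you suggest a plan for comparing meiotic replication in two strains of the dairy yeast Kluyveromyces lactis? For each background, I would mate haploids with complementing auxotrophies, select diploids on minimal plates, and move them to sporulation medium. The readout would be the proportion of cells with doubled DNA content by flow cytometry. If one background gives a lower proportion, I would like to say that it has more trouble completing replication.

First establish which cells are attempting meiosis. A lower proportion could mean that fewer cells entered it, and fused pairs could inflate the other strain's value. DNA content alone cannot separate these possibilities.

Nutritional selection also does not enforce mating-type heterozygosity. In fission yeast, ade6-selected diploids can contain cells that mate or express only one mating type when starved, probably because their mating-type locus is unstable. That makes mixed cultures a risk to check in K. lactis, without showing that they occur there.

1. Put several fresh, independent diploids of each background through sporulation, and examine about 200 cells per isolate.
2. If nearly all sporulate without mating, keep the strains, exclude clumps, and compare time courses.
3. Otherwise, use markers of both mating types or of meiotic entry, validated in your yeast, and compare profiles with and without restricting them to positive single cells.

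Fission yeast workers can use nonswitching H1Δ17 parents and select for antibiotic markers linked to both mating-type alleles, but you would have to develop and test a counterpart. Claim a replication defect only if the difference persists among cells that entered meiosis.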